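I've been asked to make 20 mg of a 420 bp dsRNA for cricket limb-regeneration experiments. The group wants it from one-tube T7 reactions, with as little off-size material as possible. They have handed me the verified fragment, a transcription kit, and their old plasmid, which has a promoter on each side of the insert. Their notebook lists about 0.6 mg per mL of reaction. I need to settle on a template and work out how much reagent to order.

Simply scaling up would take over 30 mL. But the old promoters face inward, where polymerases probably obstruct each other. Outward-facing promoters with separate target copies should give roughly three- to sevenfold more in vitro, so rebuilding is my priority.

From left to right, I need:

1. Three terminators (T7, rrnB T1, T7) stop leftward transcription.
2. The first target copy has sense on the top strand.
3. A leftward T7 promoter makes antisense RNA.
4. A spacer of about 225 bp follows, as longer ones offer no dependable benefit.
5. A rightward T7 promoter makes sense RNA.
6. The second copy also has sense on top.
7. Three terminators stop rightward transcription.

If I inverted one copy, I would make the same strand twice. Direct repeats can trouble gene synthesis, so I may assemble the halves separately, and I'll verify that both survive cloning.

I'll linearize in the backbone, leaving the terminators attached. Cutting at the outer target ends would keep the layout's advantage but give more apparent multimers. My pilot will use 250 fmol of template in 20 µL for two hours at 37°C. Then I'll add DNase and RNase T1 before purifying. The terminators leave uneven single-stranded tails, so their purity benefit depends on that trimming.

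Only then will I measure, so that unpaired RNA doesn't inflate the figure:

dsRNA (µg) = A260 × 46.5 × dilution factor × volume (mL).

On a native gel, I'll look for slower multimer bands and shorter duplexes, and estimate the full-length fraction. Dividing 20 mg by the full-length yield per mL of reaction gives my production volume.

The evidence for this layout is narrow, and longer incubations might shrink the gap, so I'll run the old template alongside before ordering. I'll keep that plasmid too, because inward-facing promoters would probably do better at this length if we ever produce in E. coli.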